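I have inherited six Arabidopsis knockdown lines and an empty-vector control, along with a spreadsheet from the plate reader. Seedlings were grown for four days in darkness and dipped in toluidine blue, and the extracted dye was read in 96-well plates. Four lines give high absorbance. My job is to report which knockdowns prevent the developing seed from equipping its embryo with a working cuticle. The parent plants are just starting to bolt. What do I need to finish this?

I should dissect out fully expanded, still immature embryos and stain those before I classify any line. However precise the absorbances are, they describe seedlings. A cuticle can hold inside the seed and fail afterwards, perhaps under the strain of rapid elongation, so any of my four lines could have sound embryos.

Timing needs most of my care. The wild-type cuticle looks continuous at heart stage, yet it only starts keeping dye out around mid torpedo and goes on tightening. If I harvest early, everything will be blue, or a slow line will look faulty just because it is younger.

So I will tag flowers on opening and first stain a wild-type age series, looking for the day when embryos fill the seed, have not dried, and largely resist the dye. Then I will collect siliques of that age from all lines together, with wild type, the vector control and, if I can get one, a mutant known to leak as an embryo. I must see for myself that each line has reached that stage.

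I will free the embryos with fine forceps under the dissecting microscope, reject injured ones, and load the rest into small baskets so I never touch them again. They get one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then five rinses in plenty of tap water. I will photograph them beside undyed embryos of each line and record how many stain and how extensively, tallying malformed ones apart. I need large numbers, since only about half may stain in a defective line. Blue wild type sends me back to staging and handling.

I will score by eye, because the plate reader would need its own validation for embryos. Lines leaking at both ages support an embryonic defect, at least for this one hydrophilic dye. Lines leaking only as seedlings probably fail later.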